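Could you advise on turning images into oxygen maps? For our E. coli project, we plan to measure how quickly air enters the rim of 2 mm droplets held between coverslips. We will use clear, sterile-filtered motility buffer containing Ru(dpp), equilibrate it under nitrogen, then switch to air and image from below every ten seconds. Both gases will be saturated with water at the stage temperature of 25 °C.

Evaporation would be most people's concern, but your humidified gases take care of that.

The other question with brightness measurements is whether something in the sample changes the light independently of the target, and so gets mistaken for it. In dense bacterial droplets, oxygen-starved cells stop swimming and coat the bottom glass, dimming the dye so that an anoxic centre looks aerated. That requires particles that can sink and scatter. Your filtered buffer has none, so even complete anoxia produces no layer.

Use the ordinary conversion across the whole droplet. Record nitrogen and air references with identical settings, subtract background, and divide each image by the air reference to get F. With F₀ as the nitrogen value, linear quenching gives c/c_sat = (F₀/F − 1)/(F₀ − 1). Apply that from rim to centre.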